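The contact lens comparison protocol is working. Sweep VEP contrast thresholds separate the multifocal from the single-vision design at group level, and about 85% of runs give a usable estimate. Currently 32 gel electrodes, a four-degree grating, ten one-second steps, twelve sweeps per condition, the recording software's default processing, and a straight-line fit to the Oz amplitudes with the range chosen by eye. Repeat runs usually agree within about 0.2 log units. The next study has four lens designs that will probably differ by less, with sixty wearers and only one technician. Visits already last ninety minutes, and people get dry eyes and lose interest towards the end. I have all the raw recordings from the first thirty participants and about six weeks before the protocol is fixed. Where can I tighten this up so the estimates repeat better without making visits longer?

I'd spend the first three weeks on the existing recordings, because the cheapest gains are probably in replacing the default reference and the fit by eye. Repair bad channels and confirm that the response peaks compactly at Oz on an average-referenced map. Then try Oz minus the mean of Oz, O1, O2, POz and Iz, or your nearest equivalents. This approximate Laplacian cancels shared posterior noise that a whole-head average leaves in, so thresholds can repeat better even though amplitudes fall. Don't average those five waveforms afterwards, as they sum to zero. The size of the gain is uncertain, so compare it with your default.

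Also try reliable components analysis, which combines channels to favour activity that repeats across sweeps. Use one set of weights per person across all lenses, so the filter cannot favour a design. Average the complex Fourier coefficients across sweeps before taking amplitude, and reject or downweight noisy one-second steps rather than whole sweeps.

Next, automate the fit. A reasonable starting rule is at least three consecutive rising steps with consistent phase and a peak signal-to-noise ratio above three, extrapolated to zero against log contrast. Also try fitting each person's curves with a shared shape and a horizontal shift for each lens. Provided the curves are roughly parallel, that shift is usually steadier than an extrapolated threshold.

Develop on twenty participants and test once on the other ten. Compare repeat differences, usable runs and the known multifocal effect, since a method can repeat well by flattening real differences. Subsample six, eight and ten sweeps to see how many you need.

Use the next two weeks to pilot a shorter visit. If the reanalysis supports it, keep eight to ten posterior electrodes, including those five, plus reference and ground, which saves your technician considerable time. Move steps that are always at floor or saturated closer to threshold, keeping one strong step as an anchor. Counterbalance the four lenses with a Williams design, fifteen wearers per order, and mask their identity. Allow a fixed settling time of about ten minutes, hold lighting constant because pupil size affects multifocals, and add blink breaks between sweeps and a simple fixation task.

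In the last week, check power and freeze the pipeline. If the standard deviation of paired lens differences is 0.15 log units, sixty wearers gives 80% power for about 0.055, or 0.07 allowing for all six comparisons. If that isn't enough, use two shorter visits, each testing all four lenses.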